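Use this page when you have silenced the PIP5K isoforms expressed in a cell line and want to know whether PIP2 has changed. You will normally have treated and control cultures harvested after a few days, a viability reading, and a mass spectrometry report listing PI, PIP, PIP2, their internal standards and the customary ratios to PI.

1. Compare PI, divided only by its standard, across identically seeded cultures, alongside cell counts. Combined PIP5Kα/γ silencing can deplete PI despite good viability. Evidence is limited, so check every condition.

2. Keep ratios only when PI's confidence interval rules out a consequential shift. Ratio fold change equals lipid fold change divided by PI fold change, so falling PI can conceal PIP2 loss and imitate PIP accumulation, however closely replicates agree.

3. If PI moves, normalize to both the standard and counts or protein, because standards account only for recovery.

4. Calculate 16 × (CV/d)², using the controls' coefficient of variation and the fractional change sought. This approximates the replicates per group for 80% power. Substitute denominators can be noisy, so record unresolved changes as undetermined.

5. Follow up with a 30-minute pan-PIP5K inhibitor titration, which gives PI less time to drift. Expect micromolar doses, watch solubility and recheck PI. Confirm with another compound, remembering that relatives can share off-target effects.

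6. Blot remaining isoforms for compensation only after demonstrating maintained PIP2, since otherwise there may be nothing to explain.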